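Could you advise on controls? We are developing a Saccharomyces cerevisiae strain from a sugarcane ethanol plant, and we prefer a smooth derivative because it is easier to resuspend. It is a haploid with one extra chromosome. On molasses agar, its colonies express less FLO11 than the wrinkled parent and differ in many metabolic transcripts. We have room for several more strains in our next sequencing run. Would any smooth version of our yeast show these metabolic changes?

The customary test is a FLO11 knockout, but a match would show only that deleting FLO11 reproduces your changes. That deletion has broad effects, reaching even the gene's own regulators, and your derivative may share them through its low FLO11. Smoothness alone can leave expression nearly untouched.

Make two independent cis3Δ isolates and two flo11Δ isolates in the wrinkled parent. Verify on molasses that cis3Δ is smooth and keeps most of its FLO11 expression, as its track record is limited to one background. If it fails, try another structural gene.

Run these with the parent and derivative. Leave the extra chromosome out of normalization, take log2 ratios to the parent, and subtract one from the derivative's values for that chromosome.

Next, compare the sizes of your strongest metabolic changes across strains, taking the least perturbed smooth mutant as the benchmark for shape. A transcript that moves equally in all smooth strains may be responding to smoothness. One that moves only in the derivative and flo11Δ fits a response to reduced Flo11, which you can test by restoring FLO11 expression in the derivative.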